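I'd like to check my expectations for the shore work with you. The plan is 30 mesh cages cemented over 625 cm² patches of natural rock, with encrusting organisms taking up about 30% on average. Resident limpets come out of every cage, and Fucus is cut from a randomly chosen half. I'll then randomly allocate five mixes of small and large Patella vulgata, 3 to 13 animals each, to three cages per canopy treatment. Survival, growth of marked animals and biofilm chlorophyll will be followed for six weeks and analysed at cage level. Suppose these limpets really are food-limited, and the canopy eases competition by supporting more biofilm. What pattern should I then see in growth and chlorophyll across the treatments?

If food is limiting, more limpet biomass means less biofilm each, so large animals should weigh more heavily as competitors. Could uneven encrustation mimic that? You have roughly 440 cm² of grazeable rock per cage on average, and it will vary, but both treatments are randomised and stocking spans about fourfold. Chance differences in bare area should mostly add scatter, so I wouldn't expect them to overturn the pattern.

Growth and chlorophyll should both fall as limpet numbers and biomass rise. For a given mix, both should be higher under Fucus, with crowding depressing growth less there. Expect the poorest growth and least chlorophyll in cleared cages carrying the most limpet biomass.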